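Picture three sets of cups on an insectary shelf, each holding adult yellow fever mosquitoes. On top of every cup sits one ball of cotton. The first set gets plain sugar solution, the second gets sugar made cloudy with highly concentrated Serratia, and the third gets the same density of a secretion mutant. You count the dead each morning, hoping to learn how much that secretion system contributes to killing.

Now ask who has clean water. Only the controls do, in their sugar. The others face water restriction on top of infection, and it need not cancel between strains. Water might buy the wild-type group a few days and the mutant group more than a week, so withholding it can make the secretion system look less important. Give each treatment a separate sterile water feeder throughout, and keep matched cups without one. The evidence comes from few experiments, so calculate each strain's gain in median survival yourself, and report both conditions.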